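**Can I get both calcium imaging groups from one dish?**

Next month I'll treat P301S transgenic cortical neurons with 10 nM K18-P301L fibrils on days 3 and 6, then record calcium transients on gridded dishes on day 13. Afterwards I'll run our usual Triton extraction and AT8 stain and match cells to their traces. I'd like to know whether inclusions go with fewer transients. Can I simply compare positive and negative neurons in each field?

Add unseeded P301S dishes first. In this preparation, seeding produces diffuse and punctate AT8 in cells without inclusions, and extraction washes it out. Your negatives could be affected too, shrinking the difference you measure. Whether the staining itself means impairment hasn't been settled.

Not every lab gets the same result, so try replicate seeded and unseeded dishes both ways before recording. For the unextracted set, fix in 4% paraformaldehyde without detergent, permeabilise afterwards, and stain for AT8 plus MAP2. Verify inclusions in the extracted set. Then measure inclusion-free neurons blind, keeping sensitive imaging settings constant.

If seeding increases unextracted AT8 by more than the spread between replicates, drop extraction for your recorded cells. A reasonable first attempt, though unvalidated, is to sort them into inclusion-bearing, diffuse or punctate only, and baseline. If there's no separation, call inclusions only, with MC1, pFTAA or your existing protocol.

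Record non-transgenic dishes with and without fibrils too. Unless neighbours match unseeded P301S neurons in both staining and transients, use the unseeded dishes as your control.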